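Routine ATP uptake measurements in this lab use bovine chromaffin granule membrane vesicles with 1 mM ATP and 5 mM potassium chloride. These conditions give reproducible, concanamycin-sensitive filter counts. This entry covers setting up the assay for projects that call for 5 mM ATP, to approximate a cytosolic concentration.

1. Retune chloride whenever you change ATP, because their best concentrations rise together. Keeping 5 mM chloride can leave this assay underactivated.
2. Test 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM against concanamycin blanks, and adopt the maximum. The expected 10 to 20 mM is only a first guess.
3. If you overshoot, cut back the chloride. Nigericin will not help, because lost membrane potential does not explain the decline.
4. Add extra magnesium as acetate and regenerate with creatine phosphate and creatine kinase, because sulfate, phosphate and phosphoenolpyruvate are inhibitors.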